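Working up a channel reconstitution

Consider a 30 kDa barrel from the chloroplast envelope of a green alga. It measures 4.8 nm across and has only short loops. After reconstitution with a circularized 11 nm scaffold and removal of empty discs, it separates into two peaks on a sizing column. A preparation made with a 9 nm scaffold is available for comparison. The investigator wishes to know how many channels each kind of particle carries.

For soluble oligomers, more subunits usually means earlier elution. A circularized disc, however, has a fixed length of rim, and each added channel is accommodated at the expense of lipid. A two-channel disc can therefore be the more compact particle and leave the column later. Five steps lead to an assignment.

1. Compare widths. The bilayer is about 2 nm narrower than the disc, or 9 nm here. Two channels need 9.6 nm. Whenever the combined width reaches the bilayer diameter, an oval, lipid-poor disc is expected.

2. Calculate the lipid content from N = 2(A − nP)/a, where A is the area within the belt, n the number of channels, P the footprint including the pore, and a about 0.6 nm² per lipid. With A = 63.6 nm² and P = 18.1 nm², one channel leaves about 150 lipids and two leave about 90, or fewer after deformation.

3. Weigh the exchange. The second channel adds 30 kDa, removes over 40 kDa of lipid, and barely protrudes. The later peak is thus provisionally the two-channel species. This holds even if it coincides with one-channel discs from the 9 nm scaffold, because copy numbers cannot be carried between scaffolds by elution volume.

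4. Count directly. Collect the peaks separately and inspect cryo-EM class averages of each. Cross-check by calibrated gel densitometry, doubling the molar ratio of channel to scaffold because each disc has two belts. Total particle masses may be too similar to help.

5. Examine the comparison sample. Small discs can contract below their nominal diameter, lose visible lipid, and possibly alter the channel's conformation.

Direct evidence for reversed elution is limited to one protein and scaffold pairing, and the lipid explanation is an inference, which makes the fourth step essential. The conventional order may persist with large soluble domains, roomy or expandable discs, and aggregates.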